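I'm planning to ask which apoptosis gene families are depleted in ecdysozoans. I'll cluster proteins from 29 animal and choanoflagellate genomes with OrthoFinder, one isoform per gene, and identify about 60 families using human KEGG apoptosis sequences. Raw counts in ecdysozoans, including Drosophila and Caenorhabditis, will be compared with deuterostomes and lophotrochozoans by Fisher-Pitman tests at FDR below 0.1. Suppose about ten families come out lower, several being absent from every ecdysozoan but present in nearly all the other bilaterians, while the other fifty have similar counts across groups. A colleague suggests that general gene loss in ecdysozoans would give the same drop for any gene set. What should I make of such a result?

The natural reading is that ecdysozoans have lost or reduced a particular subset of apoptosis families while keeping most of the rest. The strongest cases are those absent from every ecdysozoan but present in nearly all deuterostomes and lophotrochozoans. Because lophotrochozoans are the sister group of ecdysozoans, that distribution places the families in their common ancestor and points to later loss, or divergence beyond recognition, on the ecdysozoan side.

Your colleague is right that some ecdysozoans, notably Drosophila and Caenorhabditis, have lost many ancestral genes. For that to undo your result, the low counts would have to reflect a general shortfall that says nothing about the individual families. A general reduction in copy number should pull down much of your panel, yet about fifty families, counted in the same genomes by the same method, are level. Scattered losses in a few reduced genomes would produce patchy absences, and would rarely remove the same well-conserved family from every species. That pattern is most simply explained by a loss early in the lineage.

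Such a loss could have been part of a wider episode of gene loss, but the family would be gone all the same. The genome-wide rate matters for a different claim, namely that apoptosis was hit harder than other functions. Ten out of sixty does not establish that, and you would need to compare it with non-apoptosis families of similar size and conservation to say so.

For the question you asked, which apoptosis families are depleted, the straightforward reading holds. Report the ten or so as depleted against a largely conserved apoptosis repertoire, lead with those absent throughout your ecdysozoan sample, and note that your FDR threshold allows roughly one false call among them.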